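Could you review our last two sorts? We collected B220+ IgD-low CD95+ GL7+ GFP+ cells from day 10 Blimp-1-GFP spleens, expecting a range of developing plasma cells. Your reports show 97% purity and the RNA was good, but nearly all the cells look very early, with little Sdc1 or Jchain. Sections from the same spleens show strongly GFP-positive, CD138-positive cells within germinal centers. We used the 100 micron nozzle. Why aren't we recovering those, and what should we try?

Our GL7 gate is the likeliest cause. Germinal center cells appear to lose GL7 as Blimp-1 rises, so requiring it favors the earliest cells. The 97% purity only shows that we collected what we gated, and the 100 micron nozzle is appropriate.

We should first reopen both sorts' files, plot GFP against CD138 on all live cells, and see where the bright cells drop out. That includes the scatter and singlet gates, which can exclude large plasmablasts.

Next time, let's widen scatter, keep B220+ IgD-low CD95+, and plot GL7 against GFP. We should index sort GL7+ dim, GL7+ bright and GL7-low or negative bright cells, the last being likeliest to hold your missing cells. Leave out GL7-negative dim cells and conventional B220-intermediate CD138+ plasma cells, both mostly unmutated at day 10 and probably extrafollicular. Markers alone cannot prove origin, so check mutations and clonal overlap, including a few cells from the rejected fractions, or use fate mapping.

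If bright cells are missing before gating, try gentler, faster preparation, then mild digestion, checking that CD138 survives it.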